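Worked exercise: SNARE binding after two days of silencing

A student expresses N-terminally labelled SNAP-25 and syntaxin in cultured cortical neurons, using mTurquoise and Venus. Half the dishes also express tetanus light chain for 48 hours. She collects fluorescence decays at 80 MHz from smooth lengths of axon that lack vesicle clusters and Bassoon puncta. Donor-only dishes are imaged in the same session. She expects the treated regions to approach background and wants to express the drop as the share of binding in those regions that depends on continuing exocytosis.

Her expectation is sound, and a direct comparison will serve.

Cleaving VAMP2 leaves appreciable SNAP-25/syntaxin binding where there are active zones, which probably promote association of the surviving pair. An analysis of boutons would have to allow for a remainder of a little over a tenth of the donor. Her regions, however, contain neither vesicle clusters nor active zone markers. They are axon shafts, whose signal comes from post-fusion cis complexes, and these nearly vanish after a day or two without exocytosis.

She should proceed as follows.

1. Select axons with comparable, near-endogenous acceptor expression, calibrated by immunostaining. The bound fraction rises with acceptor level, so unequal expression would distort the drop.
2. Fit each decay with two exponentials, with lifetimes near 0.5 and 3.5 ns.
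3. Unless the software already models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where τ is that component's lifetime. At 80 MHz, the pulse interval T is 12.5 ns, giving factors of about 1.00 and 0.97.
4. Divide the corrected fast amplitude by the sum of both corrected amplitudes to obtain the bound fraction, A1. Process the donor-only decays identically to find the background.
5. Confirm by immunostaining that VAMP2 has been lost from treated axons.
6. Calculate the exocytosis-dependent share as [A1(untreated) − A1(treated)] / [A1(untreated) − A1(donor only)].

The share should be close to one. No allowance for a persistent pool is needed, and the treated shafts give a reasonable practical floor for these measurements. If they remain well above background, the usual suspects apply, namely incomplete cleavage or crowding from excess probe. The staining addresses the first, and a syntaxin/syntaxin pair, which should show negligible binding, addresses the second. She can report the result as it stands for axon shafts.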